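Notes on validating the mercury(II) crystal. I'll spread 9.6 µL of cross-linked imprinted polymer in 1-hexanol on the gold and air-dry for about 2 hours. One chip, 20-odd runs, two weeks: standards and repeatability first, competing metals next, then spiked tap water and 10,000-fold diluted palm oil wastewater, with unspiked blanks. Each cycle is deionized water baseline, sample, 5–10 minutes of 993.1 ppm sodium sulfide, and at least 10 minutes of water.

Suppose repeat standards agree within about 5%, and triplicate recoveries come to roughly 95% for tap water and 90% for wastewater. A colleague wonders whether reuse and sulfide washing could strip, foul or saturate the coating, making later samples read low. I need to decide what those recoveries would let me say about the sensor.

The crystal's frequency falls as mercury binds to the imprinted sites. Sulfide binds mercury far more strongly and frees those sites, while the cross-linked polymer is insoluble and should tolerate brief washes. Each run starts from a fresh water baseline, so small permanent mass changes cancel. Wear matters only if it reduces the response to a given concentration.

The run order tests that. Standards agreeing within 5% show that regeneration works early on, and the spiked samples come last, after the most washing, yet still read 90–95% against the original calibration. A substantially stripped, fouled or saturated coating would give much lower recoveries, unless both matrices happened to compensate for it. Even blaming the entire shortfall on wear gives only about 5–10%, close to the repeatability.

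I could say that the sensor measures added mercury(II) with good recovery at the tested levels, about 95% in tap water and 90% in 10,000-fold diluted wastewater, and that this chip remained usable for 20-odd cycles over two weeks.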